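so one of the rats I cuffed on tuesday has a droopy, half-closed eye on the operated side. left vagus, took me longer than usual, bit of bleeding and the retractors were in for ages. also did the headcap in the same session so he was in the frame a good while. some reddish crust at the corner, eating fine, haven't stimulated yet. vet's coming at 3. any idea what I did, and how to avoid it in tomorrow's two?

Most likely it's Horner's syndrome from stretching or bruising the cervical sympathetic trunk, which runs just behind the carotid and vagus. Long retraction and working through blood would do it. It's painless and often improves over days to weeks, though it can persist. The red crust is probably porphyrin, from stress or eye irritation.

The one to rule out today is a dried or scratched cornea from the time in the frame. Compare his pupils in dim light: a smaller left pupil with a clear, comfortable eye suggests Horner's, while squinting, redness, cloudiness or pawing suggests cornea. Also touch near the corner of the eye. A weak blink or still whiskers would point to facial nerve injury from the ear bars, although that usually leaves the eye unable to close.

For now, wipe the crust with saline, apply plain eye lubricant, weigh him and check both wounds. Ask the vet for a fluorescein stain, and avoid steroid drops. Call sooner if the eye is cloudy or bulging, the neck is swelling or his breathing is noisy.

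Tomorrow, retract only muscle, keep the blades off the carotid bundle, and release them every ten minutes or so. Open the sheath under magnification, blunt dissect along the nerve, and free just enough for the cuff, staying below the carotid bifurcation. Check that only the vagus goes inside. For bleeding, use a minute of gentle swab pressure and keep cautery away from the nerves. Put ointment in both eyes at induction and every 30 minutes, keep lamps and skull prep off them, and go easy on the ear bars. Laying out the headcap supplies beforehand will shorten frame time.

Hold off stimulating this rat until he's healed and cleared. If the left pupil dilates or the lid lifts when you do, the trunk may be in the cuff or catching current, which matters for your data.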